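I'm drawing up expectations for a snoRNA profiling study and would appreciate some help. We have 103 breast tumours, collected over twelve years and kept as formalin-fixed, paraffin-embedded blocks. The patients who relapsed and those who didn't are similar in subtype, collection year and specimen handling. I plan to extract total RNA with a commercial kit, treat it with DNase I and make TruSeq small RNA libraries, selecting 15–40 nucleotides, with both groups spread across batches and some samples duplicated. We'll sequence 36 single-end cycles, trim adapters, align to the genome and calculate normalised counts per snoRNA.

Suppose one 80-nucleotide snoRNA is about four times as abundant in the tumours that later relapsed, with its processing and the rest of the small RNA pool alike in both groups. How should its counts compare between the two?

Let's draw the 80-nucleotide snoRNA next to our 15–40 nucleotide window. The intact molecule falls outside it, so we count pieces, chiefly those with the 5′ phosphate and 3′ hydroxyl that TruSeq ligation needs. We can write the count as parent abundance, times the yield of ligatable pieces per parent, times a library scaling factor.

Some of those pieces will come from cellular processing, and some may come from fixation and years in paraffin. Does their origin matter to our ratio? Both routes give pieces in proportion to the starting material, so four times the parent gives four times the pieces. To erase the difference, the yield per molecule would have to be about fourfold lower in the relapse group. Block age and handling could alter yield, but those are similar between groups, processing is alike, and batches are mixed. Ligation bias also cancels, because we're comparing the same sequences. We're left with scatter between blocks and little reason for a systematic shift.

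Next we check the denominator. Degraded ribosomal and transfer RNA will take up reads, but the rest of the pool is alike in both groups. Our snoRNA could compress its own ratio if it took a large share of the library, yet even at 1% of reads in the non-relapse group, total-count scaling gives 4 divided by 1.03, or about 3.9. Median-based normalisation largely removes even that.

So we expect normalised counts about four times higher in the tumours that relapsed, a log2 fold change near 2, provided the snoRNA yields enough reads to quantify. We should describe the measurement as snoRNA-derived fragment counts. Here they track the parent's relative abundance, although they can't tell us whether those fragments existed in the living tumour.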